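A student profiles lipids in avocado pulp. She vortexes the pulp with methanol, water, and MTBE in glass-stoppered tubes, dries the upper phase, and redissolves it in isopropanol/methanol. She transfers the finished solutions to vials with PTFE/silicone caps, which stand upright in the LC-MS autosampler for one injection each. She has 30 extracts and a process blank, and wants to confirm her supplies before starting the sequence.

Question 1: When do such caps seriously contaminate lipid extracts?

Answer: They do so when repeated punctures break the PTFE and vortexing washes MTBE over the silicone, releasing polysiloxanes. Plain PTFE discs, used with a conical side-port needle, then solve the problem.

Question 2: Does that happen here?

Answer: It does not. Her MTBE mixing takes place under glass stoppers, and no solvent washes a pierced septum.

Question 3: How should she proceed?

Answer: She should keep the standard injection caps and run the sequence with her blank as planned.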